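What does a pellet contain? Adding calcium to a mild seaweed extract brings down the gelling polymer alginate, but also other material, including a different polysaccharide. Weighing it all as alginate greatly inflates the yield.

Likewise, protein pelleted from culture fluid is often scored as non-infectious virus-like particles. A mutant that forms none can still score well, probably by shedding aggregates on membrane fragments. Neither collection step selects only its namesake.

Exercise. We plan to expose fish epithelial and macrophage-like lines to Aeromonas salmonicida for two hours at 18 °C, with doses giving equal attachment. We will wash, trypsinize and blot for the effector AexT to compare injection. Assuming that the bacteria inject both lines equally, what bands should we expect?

Solution. The assay identifies its target only by survival, so any other survivor adds to the reading. Trypsin treatment stands in for pelleting, injected AexT for the desired product, and effector from engulfed bacteria for the extra material. Macrophages specialise in engulfment, so their band may be stronger, falsely suggesting better injection.

Equal attachment does not guarantee equal bands. With mainly extracellular Pseudomonas, protected effector can track severalfold differences in uptake; for Aeromonas, this needs checking. Use parallel slides, because colony counts merge the two populations. Label external bacteria, then fix, permeabilize and label all bacteria in another colour. Count each class in about 150 cells per condition, and suspect uptake if the band ratio follows the internal ratio.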